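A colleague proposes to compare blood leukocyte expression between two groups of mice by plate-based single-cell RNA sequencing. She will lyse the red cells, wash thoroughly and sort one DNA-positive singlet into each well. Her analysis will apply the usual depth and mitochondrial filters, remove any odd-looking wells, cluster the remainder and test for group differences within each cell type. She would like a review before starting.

The step to change is the removal of odd-looking wells. Haemoglobin transcripts can survive this whole preparation, turning up in perhaps two-fifths of wells that pass filtering, though the typical share is uncertain. Deleting them could sacrifice much of the experiment. Overlooking them could distort the group comparison if globin takes many reads. I recommend the following steps.

First, reserve some no-cell wells on each plate and sequence them with the rest.

Second, give every well a globin score. Take log(normalised counts per million + 1) for each of Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and average the four values. Tabulate raw globin counts and their proportion of all counts as well, because detection alone does not mean there is much.

Third, plot these measures by animal, plate and group to expose confounding. Comparable counts in the no-cell wells suggest background contamination, which needs cleaner handling and background correction. Clean blanks still leave room for free RNA delivered in the sorted droplet. If heavy globin appears only in some cell-containing wells, excluding Ter119-positive events is the first thing to try at the next sort, although it is not a proven fix.

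Fourth, choose the analysis. Trivial amounts, or just a few affected wells, require only her existing quality control. Frequent, substantial globin means keeping the positive wells that have a clear leukocyte identity and enough non-globin reads. The broad cell types still separate in their expected proportions with those wells included.

Fifth, in that latter case, build a covariate from the score's histogram. Divide it at any valleys, or leave it continuous if there are none. The tiers should not be read as red-cell counts.

Finally, because it is not known how much the covariate helps, run the main test with it, without it, and in globin-free wells alone. Base the conclusions on differences that agree across all three.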